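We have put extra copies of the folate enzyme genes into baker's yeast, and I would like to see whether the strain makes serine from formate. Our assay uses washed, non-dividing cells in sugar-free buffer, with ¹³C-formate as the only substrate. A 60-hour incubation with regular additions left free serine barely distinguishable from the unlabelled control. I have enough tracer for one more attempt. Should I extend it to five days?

Shorten it instead. Serine may have been labelled earlier and lost that label before you looked. Cells gain only one NADH per formate oxidised and must pay ATP and reducing power to incorporate it. Without another fuel they probably run short of energy, after which carbon from existing cell material dilutes the free serine. Further additions need not prevent this.

Put most of your cells into a harvest at around 24 hours, reserving small portions for 2 and 60 hours, all with replicates and unlabelled partners. Assay formate at each addition, every 5 to 12 hours. Subtract the reading from the concentration just after the previous addition, then divide by the interval and cell density. If that rate collapses, take the main harvest straight away.

Compare serine's corrected unlabelled fraction with the controls, including a fragment without the carboxyl carbon, and require a drop larger than both measurement error and replicate scatter. The one-day guide is approximate and borrowed from Komagataella phaffii, so use the 60-hour portion to check whether your strain really loses label.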